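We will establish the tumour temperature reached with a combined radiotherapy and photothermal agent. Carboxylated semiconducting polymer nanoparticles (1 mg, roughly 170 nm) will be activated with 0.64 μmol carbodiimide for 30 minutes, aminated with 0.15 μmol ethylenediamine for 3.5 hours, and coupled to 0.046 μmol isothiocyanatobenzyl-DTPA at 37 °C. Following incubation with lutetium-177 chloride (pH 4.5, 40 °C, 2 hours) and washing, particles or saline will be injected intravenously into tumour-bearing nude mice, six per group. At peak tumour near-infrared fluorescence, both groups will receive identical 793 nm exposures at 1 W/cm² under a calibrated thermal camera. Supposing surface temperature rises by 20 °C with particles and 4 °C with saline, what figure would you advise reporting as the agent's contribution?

The ethylenediamine is used sparingly, at about a quarter of the carbodiimide amount, so some molecules could react at both ends, bridging carboxyl groups and leaving fewer amines for DTPA. That could lower radiolabelling yield or cause some aggregation. However, heating comes from light absorption by the polymer backbone, which this surface chemistry should leave intact. Any effect on tumour delivery is already included in the temperature measured with the finished particles. Lutetium decay adds negligible heat, roughly a microwatt or less at typical mouse doses, compared with a laser delivering 1 W/cm².

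The saline group measures how much the same exposure warms tissue without the agent, so subtraction is appropriate. I would report an additional tumour surface temperature rise of 16 °C attributable to the agent, with a confidence interval from the six mice per group. Give the underlying rises of 20 °C and 4 °C alongside it, together with the injected dose, wavelength, irradiance and exposure time.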